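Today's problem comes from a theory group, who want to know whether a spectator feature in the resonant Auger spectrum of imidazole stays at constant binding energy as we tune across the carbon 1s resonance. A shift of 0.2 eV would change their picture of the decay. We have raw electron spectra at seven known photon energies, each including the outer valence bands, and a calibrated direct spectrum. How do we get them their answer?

Your answer will depend mostly on what you hold fixed. You will be tempted by the first band's origin, because its energy is so well known. But the nuclei move while the molecule is core-excited, and intensity can drain from that origin into higher vibrational levels. Pin the wrong peak, and all your binding energies fall by one to a few tenths of an eV. That error varies with photon energy, so it could create or hide the very shift we are asked about.

Begin instead by laying each isolated one-hole band over its direct counterpart, at matched resolution, for all seven energies. Keep the band whose outline changes least and whose peak stays measurable, even if it is broad. No general rule tells you which that will be, so you have to look.

Call that peak's direct binding energy BE_ref and its resonant position KE_ref. Add Δ = (hν − BE_ref) − KE_ref to each kinetic energy axis, and check that Δ does not trace the absorption profile. Now subtract the spectator's corrected kinetic energy from hν. Report a shift only if it exceeds your uncertainty, including the reference band's remaining changes in shape.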